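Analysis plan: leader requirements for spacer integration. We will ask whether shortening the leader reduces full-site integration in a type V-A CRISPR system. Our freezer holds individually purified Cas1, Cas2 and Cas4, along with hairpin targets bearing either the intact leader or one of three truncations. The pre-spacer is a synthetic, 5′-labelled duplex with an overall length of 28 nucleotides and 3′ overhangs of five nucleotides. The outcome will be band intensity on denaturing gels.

We will use an ordinary single incubation. Order of addition becomes a concern when long overhangs must be trimmed by separately purified type V-A Cas4, because Cas1 can inhibit that nuclease and leave nothing fit to integrate. Such substrates call for treatment with Cas4 alone beforehand. Our duplex already falls within the preferred ranges of 27–29 nucleotides overall and 4–6 per overhang, so there is no trimming for Cas1 to block. We will omit Cas4, which could only shorten a substrate that is ready to use.

1. We will make one batch of buffer containing 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20.
2. For each leader, we will combine 10 nM pre-spacer, 1 µM Cas1, 5 µM Cas2 and 150 nM hairpin. Cas2 is in excess because this favours full-site integration.
3. Every set will include the intact leader as its reference, a tube without Cas1, and a tube without target. The last two will reveal bands that are unrelated to integration.
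4. We will incubate all tubes for 30 minutes at 30 °C, then stop them with EDTA and proteinase K.
5. We will separate half-site and full-site products by denaturing PAGE, calculating their expected lengths for each hairpin.
6. After subtracting background, we will express each product as a fraction of the total label in its lane. Each truncation will be compared with the reference on the same gel, across independently assembled repeats.

If the intact leader gives no product, we will check protein activity and DNA annealing before interpreting the truncations. If it works, a reproducible loss of full-site product with a shorter leader will indicate that the deleted region contributes to integration under these conditions. We will sequence junctions before stating where insertion occurred.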